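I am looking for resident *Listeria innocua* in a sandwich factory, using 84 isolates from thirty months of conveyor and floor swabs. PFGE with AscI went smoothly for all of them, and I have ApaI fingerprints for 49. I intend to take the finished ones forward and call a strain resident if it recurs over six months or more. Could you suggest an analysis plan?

Gaps like yours can arise because the protocol was designed for *L. monocytogenes*, and certain *L. innocua* clones give no usable ApaI fingerprint even from good DNA. Your 35 unfinished isolates could therefore be one or two long-standing residents, which your plan would overlook completely.

1. Take all 84 forward and group identical AscI patterns (Dice, UPGMA, 1.5% tolerance).
2. Remake plugs for the failures and digest once more, including a proven ApaI-cutting strain. Troubleshoot the run if that strain fails, or the plug if AscI fails too.
3. If both checks pass and ApaI still gives nothing, the isolate is finished. Its pulsotype is its AscI pattern with "ApaI non-typeable", which differs from "not tested". Check that your software keeps it.
4. See whether failures track AscI types across runs, since evidence from other plants is limited.
5. Apply your six-month rule, noting single-enzyme calls, and explain any losses relative to an AscI-only list.
6. Sequence isolates from widely separated dates to test those groupings, remembering that even a true match could reflect reintroduction.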